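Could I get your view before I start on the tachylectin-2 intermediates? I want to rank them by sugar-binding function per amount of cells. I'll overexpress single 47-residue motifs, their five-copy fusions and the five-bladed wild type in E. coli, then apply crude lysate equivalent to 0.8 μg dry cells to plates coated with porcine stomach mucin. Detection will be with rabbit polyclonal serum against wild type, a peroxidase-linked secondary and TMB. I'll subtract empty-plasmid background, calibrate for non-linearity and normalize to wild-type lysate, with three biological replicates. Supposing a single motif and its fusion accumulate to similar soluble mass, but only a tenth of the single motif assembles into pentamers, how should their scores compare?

You load the same amount of cells each time, so the score reflects how much functional lectin those cells made and how well it binds. Equal soluble mass means roughly equal numbers of motifs. Five free motifs make one propeller, as does one fusion chain, so there is no extra factor of five. If the fusion is mostly folded, its lysate holds about ten times as many propellers. Unassembled motifs should contribute little, since they lack the neighbouring blades that support the binding sites and the multivalency needed to survive washing.

Could mucin and an antibody give a different order from binding to real cell surfaces? For that, the two constructs would need different sugar preferences or be recognized very differently by the serum. But both build a five-site propeller from the same sequence, so they should see the mucin's sugars alike and present nearly the same epitopes. Any weaker recognition relative to wild type is shared and cancels in their ratio. Another surface might shift both signals, but is very unlikely to erase a tenfold difference in active protein.

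So, taking the assembled pentamer to bind about as well as the fusion, the single motif should score roughly a tenth as high after background subtraction and calibration. Normalizing to wild type preserves that ratio, and the fusion ranks clearly higher despite their similar soluble expression.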